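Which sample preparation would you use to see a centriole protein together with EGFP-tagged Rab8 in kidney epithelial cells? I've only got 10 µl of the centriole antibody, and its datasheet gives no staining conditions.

I'd fix in cold methanol and recover the Rab8 signal with anti-GFP. Most centriole antibodies work well in methanol, so it's the best bet for your 10 µl, although it dims EGFP and extracts some membrane-bound Rab8.

1. Grow the cells on 12 mm coverslips. For ciliary Rab8, let them reach confluence and serum-starve for 24 to 48 hours (MDCK cells often need several days beyond confluence).
2. Fix in methanol at −20°C for 5 minutes, rehydrate in PBS and block in 3% BSA for 30 minutes.
3. Invert each coverslip onto 25 µl of centriole antibody at 1:200 and chicken anti-GFP at 1:1,000, on Parafilm in a humid box, overnight at 4°C. One microlitre covers eight coverslips.
4. Wash, add cross-adsorbed secondaries for an hour, and collect z-stacks through the apical surface.

In the first run, also fix one coverslip in 4% PFA for 10 minutes, followed by 0.1% Triton for 5. This preserves Rab8 vesicles and tubules better, so choose it if the centrioles still stain. If each fixative suits only one protein, try 2% PFA for 5 minutes followed by methanol.

Include gamma-tubulin from another host species to confirm that the dots are at centrosomes. You can check Rab8 preservation with anti-GFP alone before spending any centriole antibody.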